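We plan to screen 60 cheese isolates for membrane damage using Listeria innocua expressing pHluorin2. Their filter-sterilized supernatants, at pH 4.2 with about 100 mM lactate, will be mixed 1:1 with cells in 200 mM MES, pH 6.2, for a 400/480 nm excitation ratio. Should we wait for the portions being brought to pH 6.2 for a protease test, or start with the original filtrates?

Producer cells growing in the wells would be the usual worry, but filtration removes them. It leaves everything dissolved, though, so a sensitive reporter will sit in half-strength spent broth. Whatever travels with a sample can smother a signal that behaves well in clean controls. Bacterial RNA that accompanies a purified protein, for instance, can hide its DNA binding, probably by occupying the binding surface.

Your passengers are acid and lactate. Despite the MES, such supernatant can dim pHluorin2 and erase both excitation peaks, for unknown reasons. The ratio can then miss real producers or invent false ones.

Wait for the pH 6.2 portions, and take them before any protease goes in. After 30 minutes with the cells, read emission at 520 nm with excitation at 400, 440 and 480 nm. Trust a ratio, even an apparent negative, only if the 440 reading lies below the mean of the other two. Otherwise, check that well's pH and retest.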